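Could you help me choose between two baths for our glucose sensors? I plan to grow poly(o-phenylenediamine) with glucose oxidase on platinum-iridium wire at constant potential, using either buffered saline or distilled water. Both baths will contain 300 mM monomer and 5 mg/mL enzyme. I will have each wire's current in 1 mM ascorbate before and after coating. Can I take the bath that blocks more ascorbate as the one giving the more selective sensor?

Blocking figures arise because the film keeps ascorbate from the metal, so less of it is oxidized after coating. Selectivity also depends on the glucose signal, and blocking misleads when a recipe change shrinks that signal. Diluting the monomer is such a change. In saline-grown films, going from 300 to 10 mM costs about 50-fold in sensitivity while blocking barely moves. Results on that differ between labs, so anyone diluting should compare glucose slopes and ascorbate-to-glucose current ratios on their own electrodes.

Both of your baths stay at 300 mM with the same enzyme concentration, and swapping saline for water doesn't lower glucose sensitivity. Less ascorbate current therefore does mean better selectivity here.

Coat several matching wires in each bath, keeping the potential and growth time fixed. Calculate blocking for each wire as 1 − (coated current ÷ bare current), after subtracting the background from both. Compare the group averages against the scatter between wires, and calibrate with glucose before use as you normally would. Go ahead with the bath that blocks better.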